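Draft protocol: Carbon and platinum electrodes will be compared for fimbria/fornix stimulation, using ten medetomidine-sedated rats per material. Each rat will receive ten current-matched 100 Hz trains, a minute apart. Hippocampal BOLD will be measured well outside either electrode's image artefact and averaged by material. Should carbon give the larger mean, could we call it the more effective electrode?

Comments: Signal loss near metal is the obvious objection, but your measurement region avoids it. My concern is that each mean may blend two distinct outcomes. Small groups seldom draw equal shares of each, and the imbalance looks like a difference in performance.

Here, identical stimulation prolongs the first hippocampal response in only about half of rats, probably through afterdischarges. These rats also respond more strongly to late trains, so a few extra in the carbon group could make an equivalent electrode look superior. Amend the analysis as follows.

1. Keep slow signal components and, blind to material, label each session by whether its first response recovers promptly.
2. Average trains five to ten per rat, referencing each to the preceding 12 seconds.
3. Report label counts and the overall comparison, since material might influence which response occurs.
4. Compare materials among rats sharing a label before claiming that carbon evokes larger responses.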